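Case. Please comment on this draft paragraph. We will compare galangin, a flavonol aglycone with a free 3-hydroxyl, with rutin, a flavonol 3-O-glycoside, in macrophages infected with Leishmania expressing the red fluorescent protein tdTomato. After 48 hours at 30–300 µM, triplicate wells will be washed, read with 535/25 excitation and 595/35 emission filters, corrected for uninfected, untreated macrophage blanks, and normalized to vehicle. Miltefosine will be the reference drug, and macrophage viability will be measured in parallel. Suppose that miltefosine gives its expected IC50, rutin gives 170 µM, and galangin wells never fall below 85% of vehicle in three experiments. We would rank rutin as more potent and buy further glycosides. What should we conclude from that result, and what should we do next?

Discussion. The proposed ranking depends on red fluorescence tracking parasite number equally well under both compounds. Miltefosine shows that the reporter can register killing, but it is not fluorescent and cannot validate the readout for flavonols.

Host toxicity could make rutin look active by detaching infected cells, although the parallel viability assay should reveal that. Absorption of the light by rutin is unlikely, since it absorbs mainly in the ultraviolet and violet and the wells are washed. Galangin could precipitate at the upper doses, but that would cap its exposure without establishing that rutin is intrinsically better.

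The structural difference suggests a more troublesome possibility. As a matter of known flavonol chemistry, a free 3-hydroxyl permits fluorescence that can strengthen and shift to longer wavelengths on binding to proteins, membranes or metals. Rutin's sugar blocks that position. Galangin is also much more lipophilic and can remain in cells after washing. Untreated blanks would subtract none of its signal. Rising galangin fluorescence could therefore replace falling tdTomato fluorescence, giving a nearly flat curve in every repeat.

Against this, galangin's main excitation lies well below 535 nm. However, cells loaded for 48 hours at up to 300 µM may hold enough for a weak spectral tail or a bound form to rival the reporter. Masking is thus a credible risk, though unproven, and it would specifically favour glycosides, which is the very conclusion about to guide purchasing.

The result supports only a weak apparent effect of rutin and leaves galangin's activity undetermined. The next experiment should repeat both dose series with amastigotes per macrophage counted blind in Giemsa-stained preparations, including uninfected macrophages treated at each dose and washed and read identically. A dose-dependent signal in those wells would demonstrate interference, while the counts would settle potency regardless of its cause.

The draft should drop the ranking, and further glycosides should be bought only if the counts favour rutin at concentrations that spare the macrophages.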